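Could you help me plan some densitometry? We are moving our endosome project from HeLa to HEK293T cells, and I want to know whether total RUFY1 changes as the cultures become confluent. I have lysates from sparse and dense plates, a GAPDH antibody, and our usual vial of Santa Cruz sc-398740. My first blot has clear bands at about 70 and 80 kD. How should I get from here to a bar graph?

An unrelated protein can run exactly where an isoform is expected, so a band's identity has to come from its response to depletion. In HeLa, RUFY1 knockdown reduces the 80 kD band seen by sc-398740 but spares the 70 kD band. Adding them there counts non-specific signal as RUFY1 and, if that signal is steady, pushes fold changes toward one.

That evidence covers only HeLa, so begin by testing your own cells.

1. Run HEK293T control lysate next to a knockout or a knockdown targeting every RUFY1 isoform. Run the gel long enough to separate the bands, and probe with your current vial.
2. Reject any band that holds steady despite efficient depletion. Until the lower band passes this test, use only the upper one.
3. Draw measurement and background boxes that avoid rejected bands. With bands displayed bright against dark, signal equals area × (band mean − background mean).
4. Apply those boxes to the depleted lane. If much signal remains, suspect incomplete knockdown or a cross-reacting protein within the box. A lower band that fades only partly while the upper one vanishes may be a mixture.
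5. Divide each validated signal by its GAPDH signal, then by the average of that ratio for the sparse cultures on the same blot.

If only the 80 kD band qualifies, title your graph "Long-isoform RUFY1". The distinction is especially important in HEK293T, which expresses the two isoforms about equally. You would be missing roughly half the protein, and that half might respond differently to confluence.

To obtain the total you asked for, you need an antibody whose two bands both disappear on depletion. You can then sum them, but that validation applies only to the antibody you tested.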